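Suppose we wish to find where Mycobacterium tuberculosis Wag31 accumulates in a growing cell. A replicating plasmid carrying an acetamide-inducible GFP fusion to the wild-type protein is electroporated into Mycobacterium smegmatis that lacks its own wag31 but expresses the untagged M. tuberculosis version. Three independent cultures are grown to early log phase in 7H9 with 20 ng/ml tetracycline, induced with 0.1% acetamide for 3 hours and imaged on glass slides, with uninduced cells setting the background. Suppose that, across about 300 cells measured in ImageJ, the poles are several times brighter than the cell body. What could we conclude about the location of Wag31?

The images point to Wag31 accumulating at the cell poles, where mycobacteria add new wall as they elongate. Could GFP be taking it there? The tag would need its own affinity for the poles, or would have to aggregate heavily across hundreds of cells. But GFP is a soluble protein with no polar targeting signal, and on its own it normally fills the mycobacterial cytoplasm evenly. That would make the rounded tips, if anything, dimmer than the body, so the tag is a very unlikely source of severalfold enrichment in three independent cultures. We can conclude that M. tuberculosis Wag31 concentrates at the poles of growing M. smegmatis cells.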